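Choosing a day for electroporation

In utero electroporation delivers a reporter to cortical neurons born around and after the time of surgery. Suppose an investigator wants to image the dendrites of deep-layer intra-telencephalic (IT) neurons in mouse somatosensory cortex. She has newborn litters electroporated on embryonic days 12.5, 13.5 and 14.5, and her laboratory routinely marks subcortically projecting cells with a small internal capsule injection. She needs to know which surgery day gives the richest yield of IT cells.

IT yield must be measured with a positive label. Saturate the corpus callosum with fluorescent cholera toxin B on postnatal day 5, before IT neurons prune their transient callosal axons. Five days later, in the electroporated cortex opposite the injection, divide tracer-positive reporter neurons by all reporter neurons in each deep layer.

Counting whatever a small capsule injection leaves unlabeled is misleading. That injection mainly reaches neurons born on day 13.5 and misses the non-callosal cohort born on day 12.5. The oldest cells would pass as IT, inverting the apparent birth order and favoring too early a surgery.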